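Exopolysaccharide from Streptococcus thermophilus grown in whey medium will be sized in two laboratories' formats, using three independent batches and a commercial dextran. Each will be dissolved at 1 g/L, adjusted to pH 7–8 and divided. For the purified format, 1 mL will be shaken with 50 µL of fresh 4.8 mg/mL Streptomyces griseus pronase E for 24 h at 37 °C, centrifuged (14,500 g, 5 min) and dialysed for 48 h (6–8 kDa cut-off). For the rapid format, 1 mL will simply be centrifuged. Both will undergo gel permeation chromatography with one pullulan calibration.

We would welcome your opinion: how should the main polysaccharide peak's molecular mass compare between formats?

Both portions begin with the same chains, probably hundreds to thousands of kilodaltons in size, together with some whey protein and small solutes.

During digestion, pronase hydrolyses peptide bonds, which the polysaccharide backbone lacks. Contaminating glycosidases could matter, since even one internal cut per chain would halve the number-average mass. However, that requires an endo-acting enzyme matching this particular repeating unit, which is unlikely. Trimming a few terminal sugars would be invisible, and pH 7–8 at 37 °C causes negligible chemical hydrolysis. An unchanged dextran would support this, although its linkages differ.

Centrifugation is common to both formats and removes debris while leaving dissolved chains in the supernatant. Dialysis then removes salts, lactose and peptides, but retains polymer so far above the cut-off. Dilution or handling losses would reduce peak area without appreciably moving the peak.

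On the column, the rapid sample still contains whey proteins, mostly 14–70 kDa, while the purified sample may retain some of the 0.24 mg of added pronase. These compact proteins should elute well after the polysaccharide. A shift would require substantial protein aggregates co-eluting with it or binding chains together, and association is disfavoured in dilute solution at this pH.

The main peak should therefore have essentially the same pullulan-equivalent molecular mass in both formats, within ordinary chromatographic precision, for the three batches and the dextran. Differences should lie mainly in the late-eluting material, so the main peak should be integrated separately using the same limits.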